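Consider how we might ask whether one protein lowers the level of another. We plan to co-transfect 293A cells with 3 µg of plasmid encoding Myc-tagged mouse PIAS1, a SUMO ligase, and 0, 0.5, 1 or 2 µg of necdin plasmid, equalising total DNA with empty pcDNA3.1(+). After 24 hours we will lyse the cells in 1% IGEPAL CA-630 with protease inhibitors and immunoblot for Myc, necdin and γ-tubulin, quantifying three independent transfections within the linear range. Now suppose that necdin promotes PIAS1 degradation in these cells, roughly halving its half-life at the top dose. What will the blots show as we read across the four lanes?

If I imagine getting a misleading result despite even γ-tubulin and a clean necdin series, I first suspect the lysis. PIAS1 associates with chromatin and the nuclear matrix, which IGEPAL extracts incompletely. If necdin moved PIAS1 into the discarded pellet, I would overestimate the loss, and γ-tubulin would never tell me. To hide a twofold loss, however, necdin would have to roughly double the fraction extracted. Nothing here suggests that, and blotting the pellets in SDS once would check it.

I also wonder about synthesis, since necdin expression could compete with PIAS1 expression without affecting the loading control. Empty pcDNA3.1(+) balances the DNA and supplies competing CMV promoters, although it doesn't match the translational load. Any remaining competition would probably steepen the decline somewhat, leaving its direction intact.

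Then I consider timing. Halving the half-life halves the level at steady state, but PIAS1 may still be accumulating at 24 hours. Assuming roughly constant synthesis for 20 hours, a change from four hours to two leaves about 52% of control, while a change from twelve hours to six leaves about 66%. Either should be measurable.

So I expect the Myc-PIAS1 band to be strongest without necdin and to weaken progressively through 0.5, 1 and 2 µg, ending at roughly half to two-thirds of control, with the first step possibly subtle. Necdin should rise from little or no signal across the same lanes, and γ-tubulin should stay even.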